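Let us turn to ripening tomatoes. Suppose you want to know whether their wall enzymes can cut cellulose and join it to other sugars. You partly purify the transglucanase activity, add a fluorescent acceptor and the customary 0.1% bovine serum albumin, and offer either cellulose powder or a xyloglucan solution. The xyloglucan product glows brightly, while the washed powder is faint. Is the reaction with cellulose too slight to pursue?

You cannot tell yet. Enzyme probably gets stranded on cellulose, and so little albumin may not prevent that. Roughly 3% can boost the insoluble reaction while hardly touching the soluble one. We know this from just one enzyme, so run both donors from zero to 10% albumin.

Measure retention at each dose too. Leave enzyme on moist powder overnight without acceptor, elute for six hours, and assay on xyloglucan against a matched powder-free sample. Better recovery with more albumin points to adsorption. Then compare donors at the smallest dose that nearly maximises activity on the powder.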